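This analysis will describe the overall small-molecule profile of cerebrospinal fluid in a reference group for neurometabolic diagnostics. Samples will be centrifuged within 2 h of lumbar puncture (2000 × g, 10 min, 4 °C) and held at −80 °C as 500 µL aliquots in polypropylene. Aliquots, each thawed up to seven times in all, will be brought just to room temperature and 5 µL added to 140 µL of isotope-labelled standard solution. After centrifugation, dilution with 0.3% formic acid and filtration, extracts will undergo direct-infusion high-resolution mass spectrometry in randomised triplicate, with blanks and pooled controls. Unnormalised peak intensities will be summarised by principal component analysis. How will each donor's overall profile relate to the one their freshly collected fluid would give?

Between puncture and spectrum, a metabolite can be consumed by cells, altered in storage or lost during extraction. Normal cerebrospinal fluid contains very few cells and roughly a two-hundredth of the protein in plasma, so there is little enzymatic activity, and centrifugation within two hours removes the cells. At −80 °C, chemical change is very slow.

Repeated thawing is the main opportunity for alteration. Each cycle concentrates solutes as ice forms, admits oxygen and lets carbon dioxide escape, raising the pH. Ascorbate, reduced pterins, thiols and catechols can oxidise, and free GABA can rise as its conjugates hydrolyse. To shift the overall profile, however, such changes would have to affect many features, or the most intense ones, by amounts rivalling the differences between donors. Seven thaws just to room temperature amount to roughly a few hours in the liquid state. Glucose, lactate, creatinine and most amino acids and organic acids tolerate that well, so changes should be confined to a minority of peaks. Removing 5 µL each time also barely alters a 500 µL aliquot, provided it is mixed and kept capped.

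Extraction and infusion could lose hydrophobic compounds to the filter or suppress ions through salt, which matters because the intensities are unnormalised. Yet the fluid is diluted about thirtyfold before the further dilution, its salt content varies little between donors, and fresh fluid would undergo the same steps. These effects should be largely shared, while the labelled standards and pooled controls would reveal any substantial drift.

Each donor's overall profile should therefore closely resemble that of their fresh fluid. In the principal component analysis, samples should sit near where their fresh counterparts would, with thaw history contributing little compared with donor differences and ordinary analytical scatter. The procedure is suitable for describing the overall reference profile, although reference limits for individual labile metabolites would need their own stability checks.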